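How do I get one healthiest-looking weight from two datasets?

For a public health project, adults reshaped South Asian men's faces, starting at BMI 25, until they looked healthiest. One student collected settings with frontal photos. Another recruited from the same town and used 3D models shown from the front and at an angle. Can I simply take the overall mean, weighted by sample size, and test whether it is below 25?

Each setting arises from someone judging the shape cues available in a particular display, so it reflects the display as well as the observer. Your students may therefore have measured different optima, and the weighted mean would depend on who recruited more people.

In attractiveness judgments of young white men, two-view 3D tends to come out about one and a half BMI units heavier than frontal photos. Using other raters from a similar pool, or other faces to construct the morph, makes little difference. A preference for weight loss can thus appear in photos and be absent in 3D.

First, test each dataset against 25 separately. Next, ask one group to adjust the same men in both formats, with blocks in random order. Calculate 3D minus photo for each person and report the mean with a confidence interval. If the gap matters, publish two labeled values, since neither is established as closer to real life.

Don't borrow my figure as a correction. Its basis is slim, and your population, starting weight and question all differ.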